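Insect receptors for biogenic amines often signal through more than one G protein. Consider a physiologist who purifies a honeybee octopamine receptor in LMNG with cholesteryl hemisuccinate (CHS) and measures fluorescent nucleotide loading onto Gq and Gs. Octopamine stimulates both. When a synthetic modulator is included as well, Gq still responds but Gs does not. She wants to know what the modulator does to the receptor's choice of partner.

The natural reading is that the two ligands stabilize a conformation that rejects Gs. However, a receptor in detergent can lose one response under one ligand condition while retaining all the others. Micelles may distort the balance of active states or destabilize the protein, although the mechanism is unproven. CHS improves stability without supplying a bilayer, and replicates and positive controls in detergent all share its effects. The decisive step below is therefore the third.

First, choose a safe temperature. Heat receptor samples for 30 minutes at a range of temperatures, find where half the radioligand binding remains, and assay well below that point.

Second, run a complete panel. Test each G protein with no ligand, octopamine, modulator, and both. Reasonable starting conditions are 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C. Titrate the ligands to confirm saturation.

Third, repeat the entire panel in lipid, preferably from the same purification. One workable medium is 12% bicelles made from DMPC and CHAPSO at 2.8:1. Apply Dunnett's test to compare each response with the ligand-free baseline in its own medium.

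Fourth, examine cells, measuring IP1 for Gq and cAMP for Gs. Include the two ligands together. If the purified construct was shortened, test the full-length receptor too, because removing a tail can change one pathway and spare another.

Finally, interpret the pattern. A Gs response that reappears in lipid shows an environment-dependent loss. One that remains absent in lipid and cells supports ligand-directed selectivity. If only detergent data exist, name the detergent, describe the observation, and say that it may reflect the missing bilayer and needs testing in lipid.

Direct evidence for rescue by lipid is limited. It warrants this control without implying that all selectivity in detergent is artificial. Rescue would neither exclude distinct active conformations nor establish coupling in bee neurons, and the concern does not apply to selectivity already shown in membranes.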